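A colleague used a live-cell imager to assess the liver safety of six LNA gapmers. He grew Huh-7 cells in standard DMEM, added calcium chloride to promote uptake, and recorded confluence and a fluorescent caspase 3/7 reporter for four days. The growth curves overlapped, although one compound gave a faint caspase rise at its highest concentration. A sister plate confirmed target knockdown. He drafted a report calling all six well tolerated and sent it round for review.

The report should wait for a repeat in a different sugar. With glucose available, hepatoma cells make enough ATP by glycolysis to withstand mitochondrial damage, so a gapmer that harms mouse liver may produce only a faint signal. Frequent imaging cannot capture death that the medium prevents.

He should keep the instrument settings and dose in glucose-free DMEM containing 10 mM galactose, 10% FBS and an extra 9 mM CaCl₂. Galactose makes the cells rely on oxidative phosphorylation, which can bring out much clearer cell loss and caspase activity. He needs a parallel glucose arm, concentrations reaching 2–3 µM, and both hepatotoxic and tolerated reference oligos. Recording should continue for up to five days, since little is expected before the second.

Each background-corrected reading should be expressed relative to untreated cells in the identical medium. Provided that untreated galactose cultures remain healthy and the references diverge, he should flag responses that grow with dose. Support for this approach with gapmers is still narrow, so oligos with known animal outcomes should guide his thresholds.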